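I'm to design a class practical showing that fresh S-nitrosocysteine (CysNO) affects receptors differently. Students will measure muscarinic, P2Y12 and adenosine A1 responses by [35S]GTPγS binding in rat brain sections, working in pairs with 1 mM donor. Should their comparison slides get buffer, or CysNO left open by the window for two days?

The window stock is a treatment in its own right, and an active baseline gets built into every comparison. I remember that plain buffer can burst red cells enough to hide a protein's weak lytic activity.

Here a depressed baseline would mask P2Y12 inhibition and inflate the other responses. Students could conclude that everything is enhanced.

I'll use buffer, because CysNO aged like this all but abolishes receptor-stimulated binding, probably through its breakdown products. Against untreated slides, fresh donor should raise muscarinic responses, lower P2Y12 and barely touch A1. One pair can test old stock as a separate treatment beside pH-matched vehicle. Others will check specificity by adding 1 mM dithiothreitol during labeling, or by substituting fresh S-nitrosoglutathione.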